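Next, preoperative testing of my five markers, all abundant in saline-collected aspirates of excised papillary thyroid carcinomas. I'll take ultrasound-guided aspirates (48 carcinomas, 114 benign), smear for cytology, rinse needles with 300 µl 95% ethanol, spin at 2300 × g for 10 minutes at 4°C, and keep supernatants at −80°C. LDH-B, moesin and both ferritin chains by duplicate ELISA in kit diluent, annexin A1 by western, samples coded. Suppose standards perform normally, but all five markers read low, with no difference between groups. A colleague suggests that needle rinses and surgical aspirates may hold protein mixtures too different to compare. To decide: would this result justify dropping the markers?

I first want to know whether the markers ever reach the assay. They were abundant in saline, but these needles are rinsed in 95% ethanol. A needle residue of roughly 5–30 µl would leave the mixture at about 86–93% ethanol, which fixes cells and precipitates most proteins. LDH-B, moesin, ferritin and annexin A1 should mostly remain inside fixed cells or form aggregates, and ten minutes at 2300 × g will pellet the cells and much of that precipitate. Keeping the supernatant therefore keeps the depleted fraction.

That loss could easily erase a large tumour-associated difference by pushing both groups to the assay floor. Kit diluent cannot restore protein that has been removed, and the standards look normal because they never underwent the ethanol treatment and spin. A low western signal also fits physical loss better than ELISA interference alone, since a western tolerates denaturation.

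I can see the colleague's point that preoperative rinses may contain fewer tumour cells and more blood, while excision can increase protein leakage. But both procedures sample the same kind of lesion with a needle. Those differences could shift concentrations and add scatter, yet they would have to be extreme to erase five abundant markers together. The solvent is a much likelier explanation.

I would not drop the markers on this result, because this preparation should give low, similar readings even if they discriminate well. Before collecting the 162 samples, I would switch to cold saline or an assay-compatible aqueous buffer, matching the original processing and reserving ethanol for the smears. I would confirm the loss by splitting a few carcinoma aspirates between saline and ethanol, then measuring total protein and markers in both supernatants and pellets. Any saved ethanol pellets may be usable for westerns after SDS solubilization, although ELISA recovery would need separate validation.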